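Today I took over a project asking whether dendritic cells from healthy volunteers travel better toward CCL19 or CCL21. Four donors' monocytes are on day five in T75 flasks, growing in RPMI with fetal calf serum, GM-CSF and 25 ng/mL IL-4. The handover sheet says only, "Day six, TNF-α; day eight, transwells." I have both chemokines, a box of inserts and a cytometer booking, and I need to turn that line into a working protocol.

Getting the IL-4 out tomorrow, before stimulation, is my first priority. If I simply spike the flasks, it will oppose TNF-α, cutting surface CCR7 by half or more and weakening both chemotaxis and T cell stimulation. Both of my chemokines use that receptor. Suppression starts within eight hours, and 1 ng/mL is enough over two days, so I cannot rely on a late or partial exchange.

1. I will recover the immature cells from each flask, including those in suspension, centrifuge them and remove the spent medium.
2. I will wash each pellet three times in a large volume of RPMI without cytokines.
3. I will resuspend the main culture in fresh RPMI plus 10% serum, 1000 U/mL GM-CSF and 20 ng/mL TNF-α. Neither IL-4 nor IL-13 belongs in it, as both lower CCR7.
4. For this first run, I will add IL-4 back to one portion per donor and leave another immature. Support for withdrawal comes from a single laboratory's serum-containing cultures, and I want to see its effect in our donors.
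5. After 48 hours, I will harvest and check viability, CD1a and DC-SIGN, all of which should hold up. I will stain CD83, CCR7 and CD25 together, because CD83 can appear without the other two. Around half the cells may be positive for both CCR7 and CD25.
6. I will load 8 µm inserts in RPMI with 1% human albumin, place them over 500 or 1000 ng/mL of each chemokine, and count migrated cells at five hours.
7. For every condition, I will calculate specific migration as the chemokine count minus its own medium-only count. A shared blank could mislead me because IL-4 can raise spontaneous crossing.

Only if the washed cells still migrate badly will I consider PGE₂ or a stronger stimulus.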